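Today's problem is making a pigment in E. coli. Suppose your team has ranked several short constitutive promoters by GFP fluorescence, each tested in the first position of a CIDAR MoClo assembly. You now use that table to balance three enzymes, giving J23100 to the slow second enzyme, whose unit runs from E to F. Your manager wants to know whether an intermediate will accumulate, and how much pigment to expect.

Before you calculate any flux, ask what lies upstream of each promoter. Your table describes promoters behind scar A. Your slow enzyme is behind E, and polymerase feels those four bases. Expect J23100 to be roughly twelve times weaker there, so you may have starved the very step you meant to boost. Nor can you rescale the table, because different promoters prefer different scars.

What do you do? Put the critical unit behind A, and measure the others at their real junctions. Where the level is inadequate, you need a spacer, and one that looks neutral on a computer is a gamble. Take a fluorescent reporter in the worst junction and insert 36 random bases between scar and promoter. Measure about two 96-well plates by flow cytometry. Pick clones whose geometric means match the original construct, then retest and sequence them. Move spacer and promoter together, and check them behind another scar.

This approach has not been validated for interactions with downstream parts, so check the finished pathway before you forecast yield.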